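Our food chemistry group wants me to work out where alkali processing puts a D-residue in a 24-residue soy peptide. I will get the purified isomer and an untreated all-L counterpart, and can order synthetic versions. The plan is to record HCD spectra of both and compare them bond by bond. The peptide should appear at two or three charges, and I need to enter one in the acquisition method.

Each spectrum comes from one isolated charge breaking apart, and inversion leaves the fragment masses unchanged. Only intensities can tell me anything, and whether they do can depend on that charge. Liraglutide shows central sites at 4+, as doubly charged y gains, but not at 3+, despite complete fragmentation. Soy peptides may behave differently, so I will order a central epimer and compare it with all-L across charges and energies. Flat profiles won't exclude inversion, and candidate sites will need synthetic confirmation. I will enter whichever charge reproducibly marks the known site, or change technique if none does.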